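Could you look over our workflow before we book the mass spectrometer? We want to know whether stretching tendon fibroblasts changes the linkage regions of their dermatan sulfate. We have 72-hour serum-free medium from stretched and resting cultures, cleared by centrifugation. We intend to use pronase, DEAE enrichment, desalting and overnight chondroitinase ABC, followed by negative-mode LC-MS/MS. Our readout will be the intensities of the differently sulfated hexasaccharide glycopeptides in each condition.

Your DEAE eluate reaches the lyase with nothing done to remove nucleic acids. Even cleared, serum-free medium contains them, and the resin concentrates them. They can slow chondroitinase ABC until octasaccharides become the main overnight product. If stretching releases more DNA, poorer digestion could masquerade as a loss of your glycopeptides.

I would proceed as follows.

1. Take up the desalted material in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2, and incubate with benzonase at 37 °C for two hours. This is the change that matters most.
2. Inactivate by heating and wash the fragments through an ultrafilter before adding chondroitinase.
3. Widen the search to 993.2809 + 379.1115n + 79.9568s Da on serine, for s sulfates and n additional disaccharides from zero to four. Include optional sialic acid (291.0954 Da).
4. Carry along an aliquot from each condition without benzonase, and compare remnant sizes after pooling their charge states, adducts and sulfate-loss ions.

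Support for this effect is narrow, and cultures shedding little nucleic acid may digest well anyway. Those aliquots will show how yours behave.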